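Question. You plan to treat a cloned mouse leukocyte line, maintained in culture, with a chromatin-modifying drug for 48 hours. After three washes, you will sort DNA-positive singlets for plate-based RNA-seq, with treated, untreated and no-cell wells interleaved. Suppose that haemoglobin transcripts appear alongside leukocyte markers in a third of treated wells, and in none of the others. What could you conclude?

Model answer. Free RNA in the suspension is the obvious concern, but it would give a general background that reached the no-cell wells too.

A subtler issue is that everything in a well is attributed to one cell. Whenever an unseen companion shares the measured unit, its contents inflate the individual's. With mouse blood, about 40% of passing leukocyte wells can carry globin despite lysis and washing, probably because red cells lack nuclei and slip through a DNA gate beside a leukocyte. Such data call for a per-well globin score, used as a covariate.

That explanation needs red cells or reticulocytes in the tube, and a cloned leukocyte culture supplies neither. The transcripts must come from the line itself. The ordinary reading therefore stands: the drug raises haemoglobin transcripts in part of the population. Analyse these genes like any others, as part of the response.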